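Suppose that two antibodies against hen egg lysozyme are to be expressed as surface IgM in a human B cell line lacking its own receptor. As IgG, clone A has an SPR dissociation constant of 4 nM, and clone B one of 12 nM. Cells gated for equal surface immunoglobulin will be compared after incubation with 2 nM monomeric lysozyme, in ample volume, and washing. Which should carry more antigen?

Unequal receptor expression is the familiar objection, but the gate removes it.

What remains is that constants obtained for one version of a protein are being applied to another. A binding constant belongs to the molecule and conditions used to measure it. If these change, two similar binders may shift by different amounts and exchange places.

The equilibrium formula, occupancy = concentration/(concentration + KD), gives 33% for A and 14% for B. It assumes that membrane IgM binds like soluble IgG and that washing removes nothing. With anti-insulin antibodies, such calculations can get even the order wrong, despite monomeric antigen and matched receptor levels. The evidence is slight and the mechanism unknown, so for lysozyme this is only a suspicion. A may well win, but accepting that untested risks rejecting the better receptor.

A threefold SPR difference therefore leaves the ranking on B cells unresolved. To settle it, titrate singly biotinylated lysozyme on both lines and a nonbinding control, from well below 2 nM to saturation. Confirm with unlabeled lysozyme and a noncompeting antibody, keeping washes brief and identical. Measure each half-life by adding excess unlabeled lysozyme to cells loaded with the labeled form. Then predict occupancy from the background-subtracted cellular signal at 2 nM, divided by its value at saturation.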